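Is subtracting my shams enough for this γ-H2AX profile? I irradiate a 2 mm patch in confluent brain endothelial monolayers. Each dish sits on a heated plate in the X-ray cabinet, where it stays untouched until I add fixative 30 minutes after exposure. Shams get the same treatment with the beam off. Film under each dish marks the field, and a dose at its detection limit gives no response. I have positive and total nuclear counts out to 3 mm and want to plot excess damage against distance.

Best answer: The usual analysis subtracts the sham percentage at each distance, and its weakness is that it cannot restore signal lost through handling. That matters when dishes are carried between irradiation and fixation. Cells appear to regenerate the bystander signal as they pass it along, and stirring probably dilutes the messengers involved. Distant damage can then fall, while shams have no such signal to lose.

Your dishes, however, stay untouched on the heated plate until the fixative goes in. The medium is undisturbed throughout the signalling period, so your planned subtraction is right.

Draw the field border from the film, for which two thirds of maximum intensity is a workable threshold. Group nuclei by distance from that border. For each bin, calculate 100 × positive nuclei / total nuclei and subtract the corresponding sham percentage. Plot the mean excess with its uncertainty across independent experiments.

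You can report that curve as the undisturbed bystander response at 30 minutes. Taking the fixed dishes to the microscope does not affect it.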